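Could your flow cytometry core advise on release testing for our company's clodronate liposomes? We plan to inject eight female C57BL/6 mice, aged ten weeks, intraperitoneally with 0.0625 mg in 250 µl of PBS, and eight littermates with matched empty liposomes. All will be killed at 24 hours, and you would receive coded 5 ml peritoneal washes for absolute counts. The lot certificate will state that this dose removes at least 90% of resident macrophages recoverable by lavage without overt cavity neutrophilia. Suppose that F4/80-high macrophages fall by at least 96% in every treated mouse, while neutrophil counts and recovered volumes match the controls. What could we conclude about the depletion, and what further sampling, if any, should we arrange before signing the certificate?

Your result would exceed the certificate's threshold in every mouse, so the question is whether F4/80-high cells could vanish from the washes while the claim remained false.

The main alternative to killing is the macrophage disappearance reaction, in which irritated resident cells clump or adhere to the omentum and cavity lining. Normal neutrophil counts at 24 hours would not exclude an earlier, transient irritation. However, your certificate concerns macrophages recoverable by lavage, and cells leave that pool whether they die or adhere. Sampling the omentum would address a claim you are not making.

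Poor washing could also lower the counts, but matching recovered volumes and coded samples make that implausible across all eight mice. Absolute counts rule out dilution by incoming cells, while the empty liposomes control for the injection and the lipid.

Could residents remain in the wash with less F4/80? Activation can lower its expression, but these cells start out exceptionally bright. Their wholesale survival as dim cells is a poor explanation after exposure to a drug that kills avid phagocytes, and you have some margin for cells slipping out of the gate. Any incoming F4/80-low monocytes would not count as residents.

Finally, neutrophils are measured directly, and matching counts support the absence of overt neutrophilia relative to empty liposomes at the time sampled.

I would conclude, with high confidence, that this dose removes at least 90% of lavage-recoverable resident macrophages at 24 hours in these mice, without overt cavity neutrophilia. If the results are as you describe, sign the certificate for those test conditions. No further sampling is needed.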